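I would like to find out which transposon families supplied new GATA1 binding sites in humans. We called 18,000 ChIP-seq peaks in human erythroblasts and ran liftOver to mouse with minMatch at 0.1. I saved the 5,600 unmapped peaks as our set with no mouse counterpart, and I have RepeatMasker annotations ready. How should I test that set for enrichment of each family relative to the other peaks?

First, query your peaks against an independently built multispecies alignment, such as Ensembl EPO, on matching assemblies. Move any unmapped peak with at least one base aligned to a mouse base into the comparison group. Even permissive liftOver cannot find orthologous sequence that its chains omit, so your set probably mixes new insertions with many old, shared regions. It might shrink by half, although evidence for that size is thin and you need your own count. Then compare each family's frequency between peaks that both sources fail to place and all remaining peaks.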